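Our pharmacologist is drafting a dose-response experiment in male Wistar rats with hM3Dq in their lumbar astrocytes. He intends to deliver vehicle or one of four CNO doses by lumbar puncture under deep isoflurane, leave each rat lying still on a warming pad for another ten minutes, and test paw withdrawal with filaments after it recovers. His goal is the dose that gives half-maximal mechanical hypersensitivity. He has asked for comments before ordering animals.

Most people would keep the anesthetic identical at every dose and trust the vehicle group to account for it. But matching groups cannot recover a response that never develops. Systemic CNO makes these rats mechanically hypersensitive when they receive it awake, yet leaves thresholds unchanged when they receive it lying untouched under a short spell of deep isoflurane. Waiting for full recovery does not help. If the effect depends on ordinary touch and movement while the astrocytes are active, his puncture protocol could flatten the curve too, and he would misjudge the drug's potency.

Spinal delivery need not follow the systemic pattern, so I recommend a small pilot. Implant intrathecal catheters and allow recovery. Give one high spinal dose to DREADD and control-vector rats, either awake and free to move or under his planned anesthesia. Include awake rats given 3 mg/kg intraperitoneally as a positive control. Compare von Frey changes from baseline at about 1.5 and 4.5 hours.

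He should build the curve with awake catheter dosing, and return to lumbar puncture only if the pilot shows that the response is preserved.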